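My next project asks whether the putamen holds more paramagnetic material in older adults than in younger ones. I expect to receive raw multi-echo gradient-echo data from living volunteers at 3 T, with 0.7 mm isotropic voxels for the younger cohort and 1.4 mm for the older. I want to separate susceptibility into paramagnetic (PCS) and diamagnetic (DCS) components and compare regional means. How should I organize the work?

Age and voxel size change together in this design, and the group I expect to have more PCS has the larger voxels. It is tempting to assume that coarse imaging weakens both components and so makes my test conservative. Yet in fixed amyloid mouse cortex at 9.4 T, downsampling and rerunning DECOMPOSE-QSM raises PCS while lowering |DCS|. For living human putamen, that is a risk I need to check.

First, I will take the 0.7 mm scans and keep the central half of k-space along each axis, with the field of view unchanged. That gives 1.4 mm. Keeping the central third gives 2.1 mm, which will help to show any trend.

Second, I will run phase unwrapping, background removal, inversion and decomposition afresh at each size, using one pipeline. Averaging the finished 0.7 mm maps would tell me nothing about how those stages behave on coarser input.

Third, I will measure mean PCS and |DCS| within the same putamen outline at all three sizes, leaving out prominent vessels and artifacts. Each person serves as their own reference, so age cannot explain a change. If PCS rises as |DCS| falls, I have the shift, and the step from 0.7 to 1.4 mm gives a size to set beside any age difference. If the values hold steady, it matters little over this range.

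Fourth, if there is a shift, I will repeat the exercise in another region to see how widespread it is. In mice I would use plaque-free cortex to probe the cause, but I can settle my design without knowing the cause.

Cropping may not reproduce everything about a direct 1.4 mm acquisition, so I will ask for a few volunteers to be scanned both ways. For the main age comparison, I will use both cohorts at 1.4 mm, processed identically.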